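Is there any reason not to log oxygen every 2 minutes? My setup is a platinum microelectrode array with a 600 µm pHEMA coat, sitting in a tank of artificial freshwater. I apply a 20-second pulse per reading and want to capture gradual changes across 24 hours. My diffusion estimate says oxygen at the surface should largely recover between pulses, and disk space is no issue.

Yes, there is. Even with oxygen replenished, those 720 pulses could raise your current magnitude by around two-thirds, which would look like extra oxygen. Reading hourly should add only a few percent.

Work out how many pulses you can afford by dividing your acceptable drift by about 0.1% per pulse. For 6%, that means 60 pulses, at least 24 minutes apart. Your coating responds slowly, so I would just go hourly. The per-pulse figure has limited support, so check yours over a full day in protein-free buffer with oxygen and temperature held steady.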